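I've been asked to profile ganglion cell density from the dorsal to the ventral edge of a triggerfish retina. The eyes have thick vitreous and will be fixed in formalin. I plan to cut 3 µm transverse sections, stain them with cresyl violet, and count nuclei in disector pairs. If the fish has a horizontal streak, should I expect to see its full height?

Counting a split nucleus twice is the obvious worry, but disector pairs take care of that.

More interesting is that I'm applying a reagent to tissue with a dense covering. Whatever the reagent fails to reach gets scored as absent, much as coarse cellulose yields too little glucose, probably because acid soaks in slowly. In whole-mounts, vitreous clinging along the meridian weakens staining, and can probably make a streak look low and broken.

That requires the gel to lie between dye and cells, though. In my sections it lies beside them, and the dye lands directly on the cut tissue. I therefore expect a streak to show its proper height, within sampling error. I'll stain as usual, count at regular intervals, and plot the profile.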